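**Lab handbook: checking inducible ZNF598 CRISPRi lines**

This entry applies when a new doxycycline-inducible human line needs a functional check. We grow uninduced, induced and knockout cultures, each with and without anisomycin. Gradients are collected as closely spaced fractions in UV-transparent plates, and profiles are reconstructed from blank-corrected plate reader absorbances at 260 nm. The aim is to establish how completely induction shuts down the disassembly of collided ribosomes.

1. Keep halfmer wells out of the score, because anisomycin produces halfmers even without ZNF598.
2. Sum the polysome, 60S and 80S wells separately, because ZNF598 drives material from polysomes into both peaks.
3. Divide each by total ribosomal absorbance to correct for loading, then calculate Δ as stressed minus unstressed.
4. Calculate 100 × (Δuninduced − Δinduced)/(Δuninduced − Δknockout), so that the knockout defines complete inhibition.
5. Average only readouts whose controls separate clearly beyond replicate noise, and check that they agree, because this score is unvalidated in our format.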